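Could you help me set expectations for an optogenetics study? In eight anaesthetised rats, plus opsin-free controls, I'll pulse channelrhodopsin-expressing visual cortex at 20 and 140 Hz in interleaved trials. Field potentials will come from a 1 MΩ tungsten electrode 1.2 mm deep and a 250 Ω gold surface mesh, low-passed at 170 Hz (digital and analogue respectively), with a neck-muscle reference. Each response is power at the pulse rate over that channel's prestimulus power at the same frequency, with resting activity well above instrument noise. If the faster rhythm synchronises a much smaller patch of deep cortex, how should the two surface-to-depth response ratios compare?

Let's start inside a deep neuron. At 20 Hz, we get a flash every 50 ms, enough time for most of our channelrhodopsin to close, so we and our neighbours can respond together. At 140 Hz, flashes arrive about every 7 ms, before ordinary channelrhodopsin has finished closing. We sit partly depolarised and skip cycles, although our currents can still ripple at the pulse rate. Over minutes we adapt, recover between trains and drift with the anaesthetic, but interleaving shares that slow history between rates.

Now we follow our currents outward. The tungsten tip is close, so even a small synchronised patch gives it a strong signal. The mesh is over a millimetre away and sums a much broader territory. Shrinking the patch therefore costs the surface proportionally more.

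Could the different electrodes and filters fake that loss? At 140 Hz we are near the cutoff, and their gains could differ appreciably. But each channel multiplies stimulated and resting power at that frequency by the same factor. If we halve both, their ratio is unchanged. This would fail if the baseline sank into instrument noise, and yours is well above it.

We might also worry about light striking the tungsten and inflating the deep response. That would matter if the artefact approached the size of the neural signal, particularly at 140 Hz, but your opsin-free rats measure it directly under the same illumination.

So we should expect a lower surface-to-depth response ratio at 140 Hz than at 20 Hz, given a clear deep response at both rates with the tip inside the patch. The size of the gap depends on patch geometry and resting activity, and the electrode and filter differences need no further correction.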